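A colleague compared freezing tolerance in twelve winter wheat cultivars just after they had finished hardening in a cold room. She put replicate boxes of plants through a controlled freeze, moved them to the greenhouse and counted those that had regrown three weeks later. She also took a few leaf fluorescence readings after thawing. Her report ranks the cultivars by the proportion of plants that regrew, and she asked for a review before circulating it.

The ranking can stand. The point worth considering was the use of freshly hardened wheat, which causes trouble when fluorescence from frozen and thawed leaves serves as a substitute for plant survival. At that stage, leaf responses may say little about which plants will live. Anyone relying on them should use undamaged field leaves gathered in late winter, after a long spell of natural frost.

Here, however, the ranking comes from counting plants that regrew. Survival was observed directly, and the fluorescence readings play no part in the order. A mismatch between leaf and plant therefore cannot distort it. Cold-room hardening followed by freezing and regrowth is a standard way to compare freezing tolerance, and there is no need to postpone it.

She should finish in the ordinary way, dividing regrown plants by plants tested in each box and comparing cultivars with boxes as the replicates. The report should give confidence intervals and state the hardening and freezing conditions to which the results apply. It is then ready to circulate.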